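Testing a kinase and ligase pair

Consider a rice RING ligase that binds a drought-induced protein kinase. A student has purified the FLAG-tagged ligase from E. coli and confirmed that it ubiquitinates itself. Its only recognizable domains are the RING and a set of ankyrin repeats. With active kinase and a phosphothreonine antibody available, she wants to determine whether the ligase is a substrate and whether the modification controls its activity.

An unphosphorylated control must be prepared or verified. Bacterial Ser/Thr kinases may modify even a protein that cannot phosphorylate itself, although how often they do so is unknown. A simple kinase addition then starts from a raised background and a possibly activated ligase.

Unless intact mass spectrometry shows no modification, prepare four samples. The first is untreated. The second receives lambda phosphatase, titrated to maximal signal loss, with 1 mM MnCl₂ for two hours at 30°C. The third undergoes identical handling without the enzyme. The fourth is dephosphorylated ligase subsequently given kinase, metal cofactor and 0.2 mM ATP for one hour at 30°C, with a kinase-dead reaction beside it. Before this last incubation, repurify, or add orthovanadate to every sample if the downstream enzymes tolerate it.

Measure the ratio of phosphothreonine to FLAG signal and the auto-ubiquitination of equal quantities. A parallel decline and recovery indicates that phosphate probably promotes activity, with recovery arguing against handling damage. Activity that persists after confirmed dephosphorylation is independent of it under these conditions. Persistent signal suggests nonspecific antibody binding or inaccessible sites.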